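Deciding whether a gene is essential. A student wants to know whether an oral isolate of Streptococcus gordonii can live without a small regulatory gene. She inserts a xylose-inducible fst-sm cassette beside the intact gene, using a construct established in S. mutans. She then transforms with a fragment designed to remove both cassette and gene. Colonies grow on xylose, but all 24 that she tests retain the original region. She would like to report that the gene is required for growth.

Failure to recover a deletion is informative only if the screen was likely to find a viable one. That likelihood depends on how well the cassette suppresses unchanged cells, which cannot be inferred from a related species. Cassettes with XylR(A7S) and XylR(A7T) are equally effective in S. mutans, yet in S. gordonii the first can give essentially no selection while the second gives about a thousandfold. The cause is unknown and few strains have been examined, so each isolate needs its own measurement.

First, sequence the repressor, promoter, ribosome binding site and toxin gene of the inserted cassette. Establish which residue occupies position 7 of XylR, and check the genome for a matching antitoxin.

Second, compare variants at the intended site, beginning with A7T. Plate dilutions of several clones with and without 1% xylose, and calculate R as the uninduced CFU/mL divided by the induced CFU/mL. Accept a variant with R of at least 1,000 and normal uninduced growth. If R is near one, replace the variant, and use a second locus to distinguish a host effect from a site effect.

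Third, calculate what the screen could detect. If viable replacements occur at frequency f, their share of the survivors is about p = f/(f + 1/R). The chance of missing them in n colonies is (1 − p) raised to the power n, and 95% detection requires n = ln(0.05)/ln(1 − p). At f = 0.001 and R = 1,000, five colonies suffice. Without selection, about 3,000 are needed, and a screen of 24 would come up empty about 98% of the time even for a dispensable gene.

Fourth, repeat the replacement with a working cassette and a no-DNA control. Confirm marker loss, sequence candidates and complement any phenotype.

Continued failure would then justify testing essentiality directly, for example by attempting deletion with a second copy present. The student's current colonies do not support the claim.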